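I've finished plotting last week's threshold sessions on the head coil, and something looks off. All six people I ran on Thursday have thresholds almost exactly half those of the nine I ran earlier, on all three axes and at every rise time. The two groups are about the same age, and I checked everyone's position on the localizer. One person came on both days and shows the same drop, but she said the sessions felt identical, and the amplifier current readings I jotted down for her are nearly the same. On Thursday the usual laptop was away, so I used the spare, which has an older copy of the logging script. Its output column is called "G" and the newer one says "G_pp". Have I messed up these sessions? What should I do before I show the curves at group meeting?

Your sessions are almost certainly fine. It looks as though the old script logs zero-to-peak amplitude ("G") and the new one logs peak-to-peak ("G_pp"), which is exactly twice as large for a symmetric bipolar waveform. Your repeat volunteer is the best evidence, because the same current means the same gradient, whatever the laptop wrote down.

Before the meeting, I'd do the following:

- Compare the two scripts at the line that calculates the output, looking for the factor of two. Check that the waveform, rise time definition and amplitude steps match too.
- Multiply her current readings by the coil efficiency for that axis, in mT/m per amp. If you noted peak current, the result should match Thursday's G and be half her earlier G_pp.
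- If the code is unclear, play the same nominal waveform from each laptop with nobody in the coil, and compare the current monitor traces with the logged values.
- Once confirmed, double Thursday's values in your analysis code, leaving the raw files untouched and noting why. Recalculate anything derived from them. The minimum threshold and slew rate parameter will double, while the chronaxie should stay the same.

Then replot with the axis explicitly labelled peak-to-peak and Thursday's participants in a different colour, so everyone can see whether the groups overlap. Count the repeat volunteer only once in the group fit, which gives you 14 people if she is included in both totals, and show her two sessions as a repeatability check. If you can't confirm the cause in time, show the groups separately and call the conversion provisional.

At the meeting, one sentence about the two logging conventions will cover it, and there should be no need to rerun anyone. Do update the spare laptop before it's used again, and check whether any earlier datasets or stimulation limits came from that copy.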